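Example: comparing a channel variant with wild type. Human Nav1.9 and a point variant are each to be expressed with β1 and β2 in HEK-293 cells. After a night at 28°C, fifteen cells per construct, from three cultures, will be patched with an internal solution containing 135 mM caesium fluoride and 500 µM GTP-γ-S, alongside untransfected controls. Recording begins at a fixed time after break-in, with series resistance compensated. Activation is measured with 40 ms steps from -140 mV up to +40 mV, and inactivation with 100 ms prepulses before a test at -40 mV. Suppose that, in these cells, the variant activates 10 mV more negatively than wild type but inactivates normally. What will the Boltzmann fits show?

Let's draw two plots, normalised conductance against step voltage and normalised test current against prepulse voltage. We are given a real activation difference in these cells, so we need to see whether the recording would hide it or add a false inactivation difference.

First we look at the pipette. Fluoride shifts Nav1.9 gating towards negative voltages, and GTP-γ-S boosts its current. Could they mask the variant's effect? They would have to act differently on the two constructs by something approaching 10 mV. Both receive the same solution for the same time, and our premise already places the shift in these cells. Steps starting at -140 mV also leave ample room to capture the foot of either curve. The absolute midpoints may differ from those in a neuron, but the comparison holds.

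Next we consider timing, because Nav1.9 is slow. A 40 ms step may miss the peak near threshold, and a 100 ms prepulse may not bring inactivation to equilibrium. Activation speeds up with depolarisation, however, so truncation mainly affects the foot of each curve and biases both similarly. Erasing 10 mV would take a large kinetic difference that we have no reason to assume. Earlier opening could pull the variant's apparent inactivation somewhat negative, but we are told that it inactivates normally here. We should simply describe that curve as availability after 100 ms. Although the variant may open more fully at the -40 mV test, normalising each cell to its own maximum removes that scale factor.

We therefore expect the activation fit to give a midpoint about 10 mV more negative for the variant, with a similar slope if the shift is a simple translation. The inactivation fits should approximately overlap, with similar midpoints and slopes. Drawn together, the curves will give the variant a larger window of overlap, extending to more negative voltages, consistent with a gain of function.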